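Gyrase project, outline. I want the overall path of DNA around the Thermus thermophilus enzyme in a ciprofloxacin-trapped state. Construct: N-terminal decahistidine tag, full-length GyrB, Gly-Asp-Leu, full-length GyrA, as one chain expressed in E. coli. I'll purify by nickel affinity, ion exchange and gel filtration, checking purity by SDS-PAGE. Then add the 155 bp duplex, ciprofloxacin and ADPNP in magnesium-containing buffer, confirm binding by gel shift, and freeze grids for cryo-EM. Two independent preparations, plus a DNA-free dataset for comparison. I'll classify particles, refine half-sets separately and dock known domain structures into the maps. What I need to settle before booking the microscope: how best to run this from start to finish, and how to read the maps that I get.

Your construct differs from native gyrase by its tether, which could restrict assembly or movement. To change the overall DNA path, it would have to disturb dimerisation or wrapping substantially. That is unlikely, because the GyrB C-terminus and GyrA N-terminus lie close together, and the corresponding regions are naturally joined in eukaryotic topoisomerase II. A supercoiling assay against the separate subunits is sufficient reassurance.

The DNA-free comparison could also differ in ways that do not cancel. ADPNP closes the ATPase gate, and DNA can reposition the GyrA C-terminal domains, so some difference density will be moved protein. Matching the ligands and buffer removes the first effect, while docking domains separately should distinguish the second from a continuous duplex.

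I would go ahead. Collect the dimer peak and confirm activity at a temperature suitable for this thermophile. Incubate warm with a slight excess of DNA, magnesium and ciprofloxacin, then add ADPNP. Alongside the gel shift, check for drug-dependent cleavage after SDS and proteinase K, since binding alone does not establish trapping. Screen grids for intact particles and varied orientations, then classify without imposed symmetry, applying twofold symmetry only where justified.

In the maps, look for density about 20 Å wide crossing the DNA gate and curving around the GyrA pinwheels. Trust the path where it is continuous, reproduced in both preparations and unexplained by protein. Weak distal density most likely means mobile or partly wrapped DNA, and 155 bp may not fully wrap both sides.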